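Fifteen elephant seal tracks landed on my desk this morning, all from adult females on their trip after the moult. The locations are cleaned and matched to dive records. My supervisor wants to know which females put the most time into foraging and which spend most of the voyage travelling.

The standard choice is a pooled two-state hidden Markov model, but it can bury wide, winding search within transit, more for some females than others. I could mistake roomier searching for less searching. So I'll also fit a pooled version with focused search, broad search and transit, and overlay each on the tracks. If the extra state forms sensible stretches and leaves only swift, straight travel as transit, I'll keep it, total both kinds of search and recheck who differs. Either way, feeding stays an inference without accelerometer or camera evidence.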